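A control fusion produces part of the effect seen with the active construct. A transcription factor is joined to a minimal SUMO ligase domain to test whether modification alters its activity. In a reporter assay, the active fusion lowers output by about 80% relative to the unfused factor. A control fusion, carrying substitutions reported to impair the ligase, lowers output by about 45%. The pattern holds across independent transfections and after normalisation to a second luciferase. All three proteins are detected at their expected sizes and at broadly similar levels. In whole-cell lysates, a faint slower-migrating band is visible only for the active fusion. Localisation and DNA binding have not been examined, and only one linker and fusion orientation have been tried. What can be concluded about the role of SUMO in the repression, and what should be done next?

The data are consistent with a contribution from SUMO, but do not establish one. The control leaves 55% of the output and the active fusion 20%, so the effect associated with an intact ligase is nearly threefold. That may understate SUMO's role if the control is still partly active. The faint band does not argue against it, since a small modified fraction can accompany strong repression.

Check the control first for residual ligase activity, which a whole-cell blot could easily miss. If the domain is the ZNF451 module, mutate both SUMO-interacting motifs, because a single-motif mutant can look dead in vitro yet support enough modification in cells to repress. This may not hold in every system, so check your control as below. Next, the added domain may interfere with DNA binding, localisation or activation. Third, the domain may recruit SUMO-bearing corepressors, and the substitutions could weaken this along with catalysis.

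The most informative next experiment is to put all three constructs on a version of the factor lacking its candidate acceptor lysines. Use lysine to arginine changes and, separately, consensus glutamate to alanine changes, which preserve the lysines for other modifications. If the band disappears and the gap between the fusions closes, modification of the factor probably explains that gap. If the gap persists without modification, suspect recruitment or SUMOylation of neighbouring proteins.

While cloning, a quicker test is to add the SUMO E1 inhibitor ML792 (5 µM for the last 24 hours, against vehicle), or cotransfect SENP1 or SENP2, with the catalytically dead protease as a control, normalising to the unfused factor in each condition. Relief of the control's repression points to residual SUMO dependence and calls for a more disabling mutant. Repression that persists points to the fusion itself.

Confirm the band by lysing in hot 1% SDS, diluting tenfold into buffer with 20 mM NEM, immunoprecipitating the factor and blotting for SUMO1 and SUMO2/3. This may also reveal modification of the control. Check localisation by immunofluorescence and promoter binding by ChIP-qPCR, including a similarly sized inert fusion. If either is disturbed, try the other terminus and a flexible linker of 15 to 20 residues.

Should every fusion perturb the factor, compare the unfused wild type and site mutants on endogenous target genes.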